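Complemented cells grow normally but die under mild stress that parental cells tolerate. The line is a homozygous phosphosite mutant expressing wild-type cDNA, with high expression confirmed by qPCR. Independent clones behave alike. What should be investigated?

Check for partial rescue first. High mRNA can yield little wild-type protein, enough for growth but not stress. Blot total and phosphorylated protein and a downstream target in parental, mutant and complemented cells, before and during stress.

- Endogenous mutant protein may compete. If complementation raises total protein R-fold, the wild-type share is roughly (R − 1)/R, assuming unchanged mutant levels. If low, raise expression or deplete the mutant with siRNA against a UTR absent from the construct.
- Excess protein can instead swamp its kinase or partners. See whether the construct sensitises parental cells, and titrate down.
- The cDNA may lack the right isoform or stress regulation, or carry a disruptive tag. Sequence it, check localisation and try it untagged.
- Clones from one mutant founder share any unrelated defect, so test an independently edited line.

If it remains unclear, revert the endogenous site, which restores normal dosage and regulation together.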